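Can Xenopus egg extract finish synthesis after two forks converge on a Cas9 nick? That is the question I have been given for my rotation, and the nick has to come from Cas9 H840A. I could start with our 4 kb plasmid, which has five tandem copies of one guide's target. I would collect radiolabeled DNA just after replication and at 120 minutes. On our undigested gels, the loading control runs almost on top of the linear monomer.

The ready-made plasmid could hand me a misleading no. With converging forks in egg extract, five H840A targets produce abundant collapse and no detectable completed synthesis. A lone target produces fewer breaks, but synthesis is detectable and varies widely. I will make that version and run both in several independent experiments with nuclease-dead partners, adding Cas9 for the final 10 minutes of the 30-minute licensing step.

Our loading control could inflate the linear band, and overestimated collapse looks like repair. For both plasmids I will therefore use f = 2(1 − R). R is the circular monomers' share of lane signal just after replication, divided by their maximum share without collapse.

After digesting the late DNA, I will normalize the target fragment to an unnickable fragment and to its dead partner. Completion means exceeding 1 − f/2, corrected for replication efficiency. Any smear or shifted band needs identifying before I record a negative.

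Even one target is not known to repair fully, so I will claim only the excess I measure. If the array repairs less per collapse, the project proceeds on one target.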